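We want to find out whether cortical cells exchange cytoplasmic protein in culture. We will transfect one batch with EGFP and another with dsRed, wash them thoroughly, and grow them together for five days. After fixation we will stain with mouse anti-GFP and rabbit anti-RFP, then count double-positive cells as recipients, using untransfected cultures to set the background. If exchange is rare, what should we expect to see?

You are looking for a little of one protein inside cells that contain a great deal of another. In any such search, even modest binding of the probe to the abundant protein can imitate the rare event. A blank containing neither protein cannot reveal this.

With specific antibodies, expect mostly single-coloured cells. But if your anti-RFP binds the resident EGFP, up to nearly all the green cells could look like recipients with no exchange whatever. The dsRed cells would remain red-only, and you might announce efficient one-way transfer.

That lopsided pattern is what some rabbit anti-RFP antibodies produce in mixed cortical cultures, because they recognize EGFP too. Many others are specific, so I can't predict yours, and double staining will not prove that a cell holds both proteins until you have tested it. Grow some of each batch unmixed for the same five days, and stain and image them exactly like the mixture. If the unmixed EGFP cells are red, leave out the anti-RFP. Loss of the signal implicates that antibody, whereas persistence points to the secondary, bleed-through or autofluorescence. Replace an offending antibody, repeat both controls, and take your thresholds from them before counting recipients.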